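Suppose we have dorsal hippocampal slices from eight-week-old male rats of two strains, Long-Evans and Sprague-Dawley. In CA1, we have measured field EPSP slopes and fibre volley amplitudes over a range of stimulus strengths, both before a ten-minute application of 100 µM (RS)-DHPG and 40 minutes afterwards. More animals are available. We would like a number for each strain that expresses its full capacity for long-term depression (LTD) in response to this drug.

EPSP slope grows roughly in proportion to volley amplitude, so their gradient g measures synaptic strength. Hence LTD (%) = 100 × (1 − g after / g before).

Depression saturates with concentration C, which we describe as LTD = M × C^h / (EC50^h + C^h). Capacity is M, and one concentration cannot separate it from EC50.

The relevant EC50 belongs to LTD itself, roughly 120 µM dorsally and 70 µM ventrally, although receptor assays saturate sooner. Taking h = 1 for illustration, 100 µM gives 100/220 of dorsal M, or just under half. At 1 mM the fraction is about nine tenths, and 3 mM adds little.

It follows that separate slices should receive vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. Fit each strain with h free, and compare M and EC50 separately by extra sum-of-squares F tests.

Those EC50 estimates are provisional, so trust M only if it is tightly fitted and the top two doses agree. The derivation also assumes selective drug action, so check that volleys are stable and that blocking both mGlu1 and mGlu5 prevents the depression.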